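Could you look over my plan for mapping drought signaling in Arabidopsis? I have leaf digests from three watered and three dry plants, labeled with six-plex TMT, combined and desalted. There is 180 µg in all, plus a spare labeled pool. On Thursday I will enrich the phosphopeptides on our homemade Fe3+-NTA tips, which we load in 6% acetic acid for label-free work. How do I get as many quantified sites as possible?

Most people would keep the 6% buffer, but TMT-labeled phosphopeptides can run through Fe3+-NTA under conditions that retain unlabeled ones. Switching to TiO2 risks the same loss. Instead, equilibrate and load your tips in 0.5% aqueous acetic acid, near pH 3, without acetonitrile.

This advice rests on human cell digests, so first split your spare pool between both buffers. Dry, desalt and re-enrich each tip's flow-through and washes in 0.5% acid. For each peptide, divide its first-eluate precursor area by the sum from both eluates. Treat that as an optimistic recovery estimate.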